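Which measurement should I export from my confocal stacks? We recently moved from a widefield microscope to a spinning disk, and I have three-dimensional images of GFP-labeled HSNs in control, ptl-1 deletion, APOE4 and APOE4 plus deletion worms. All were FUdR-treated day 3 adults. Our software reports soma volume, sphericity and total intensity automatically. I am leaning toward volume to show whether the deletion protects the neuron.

Export the axon traces. Loss of ptl-1 alone makes the soma appear bigger and fainter without raising bagging, and optical sectioning cannot separate that effect from protection.

Orient each coded stack as a side view and follow the roughly 11 µm from soma to vulval muscles. A normal axon either drops straight ventrally or runs forward and makes one right-angle ventral turn. Flag any additional right-angle turn, atypical 45° stretch or forward-pointing hook, however intact the process looks. These resemble guidance errors but accumulate in adulthood. Compare flagged axons over scored axons by chi-squared test, with 80–100 worms per strain, and use path length as support.

Keep blebs, beads and missing processes or cells in another column, since their usefulness at day 3 varies. When segmentation finds no cell, check the animal by DIC, because both APOE4 and the deletion weaken GFP.

The shape criteria come from one lab's epifluorescence work, so confirm that your confocal scores order the strains as bagging does in fertile siblings, with the deletion alone near control.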